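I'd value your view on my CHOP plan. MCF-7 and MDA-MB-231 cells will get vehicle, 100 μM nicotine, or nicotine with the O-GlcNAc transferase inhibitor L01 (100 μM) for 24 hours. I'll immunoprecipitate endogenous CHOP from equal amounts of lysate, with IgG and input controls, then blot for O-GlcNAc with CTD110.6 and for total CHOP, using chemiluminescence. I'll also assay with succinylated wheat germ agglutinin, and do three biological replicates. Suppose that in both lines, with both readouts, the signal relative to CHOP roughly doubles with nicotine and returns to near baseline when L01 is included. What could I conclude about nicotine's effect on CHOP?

You could reasonably conclude that nicotine increases CHOP O-GlcNAcylation in both lines, with roughly twice the signal per unit of CHOP, and that the increase depends on O-GlcNAc transferase. Could the probes be seeing something else? Both can recognise other terminal GlcNAc residues, particularly on N-glycans. But CHOP is a nuclear and cytosolic protein that doesn't pass through the secretory pathway, and stray binding shouldn't rise with nicotine and then fall with a transferase inhibitor in two different assays. Your IgG control covers antibody and bead background, while normalising to CHOP accounts for any change in its abundance. So I'd be comfortable with that reading for 100 μM nicotine at 24 hours.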